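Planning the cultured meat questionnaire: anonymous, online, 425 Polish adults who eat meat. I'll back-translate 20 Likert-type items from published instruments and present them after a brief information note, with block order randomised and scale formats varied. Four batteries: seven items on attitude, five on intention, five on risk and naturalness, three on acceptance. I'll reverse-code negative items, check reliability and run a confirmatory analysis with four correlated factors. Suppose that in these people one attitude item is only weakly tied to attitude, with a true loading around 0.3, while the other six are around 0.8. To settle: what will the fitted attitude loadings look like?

Let's start with the correlations the model will see. Two strong attitude items should correlate at about 0.8 × 0.8, or 0.64, while the weak item should correlate with each of them at about 0.3 × 0.8, or 0.24. Six strong indicators define the factor well, and with 425 respondents that contrast is far larger than the sampling noise.

Could the layout blur it? The seven items sit together and presumably share a response format, so people may carry an answer from one to the next. Randomising blocks and varying formats between them won't remove that within a block, and the attitude factor could absorb it.

So let's size it. Suppose we give every item a shared method loading of 0.3, which adds 0.09 to each correlation. Strong pairs now correlate at 0.73, giving loadings near 0.85. The weak item correlates with them at 0.33, so its loading becomes 0.33 divided by 0.85, or about 0.39. It still stands out. To lift it to a respectable 0.6, we would need method effects to supply about 36% of every item's variance, using up all the residual variance of the strong items. That is implausible in a short, anonymous questionnaire. Carry-over confined to immediate neighbours would move the loading less and show up mainly as residual correlations between adjacent items.

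We should therefore expect six standardised loadings near 0.8 and one near 0.3, all positive after correct reverse-coding. Rough standard errors are 0.02 for the strong items and 0.05 for the weak one, so we would typically see about 0.75 to 0.85 for the six and 0.2 to 0.4 for the seventh. That item will probably be statistically significant, but it will be clearly the poor indicator, with attitude explaining only about 9% of its variance against 64% for the others.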